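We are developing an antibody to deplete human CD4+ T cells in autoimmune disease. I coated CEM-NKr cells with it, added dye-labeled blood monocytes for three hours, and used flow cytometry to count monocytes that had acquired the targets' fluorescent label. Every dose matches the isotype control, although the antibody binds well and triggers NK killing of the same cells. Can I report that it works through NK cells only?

Not yet, because your monocytes may be unable to swallow that target. An NK cell only has to touch a cell, while a monocyte must surround it. CEM-NKr cells are bigger than monocytes, which is probably why an active antibody can give no uptake with them.

Repeat the experiment with primary CD4+ T cells, which are smaller. Isolate them by negative selection, label them, and confirm that your antibody binds. Coat 30,000 per well for 30 minutes at 37°C, then add 90,000 differently labeled monocytes for three hours. Include no-antibody and matched irrelevant antibody wells. Calculate the percentage of monocytes carrying target label and subtract the percentage obtained with irrelevant antibody. Stain surface CD3 too, since positive events bearing it suggest T cells stuck outside.

These conditions come from work on HIV-infected targets, so pilot the dose and timing for your antibody. Labs also differ in their experience of the line, and the size explanation is unproven. Put both targets on one plate. If only the primary cells are taken up, your original negative reflected the target you chose.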